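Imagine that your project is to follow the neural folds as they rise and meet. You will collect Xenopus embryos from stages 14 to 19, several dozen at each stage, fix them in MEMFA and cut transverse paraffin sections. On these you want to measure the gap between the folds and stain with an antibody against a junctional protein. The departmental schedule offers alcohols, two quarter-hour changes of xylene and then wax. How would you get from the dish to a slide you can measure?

Half an hour of xylene for a yolk-rich frog neurula is what would make an embryologist pause. You have all been taught that xylene turns tissue brittle, so you hurry through it. For early Xenopus that can be too hasty, and the experience of people who cut them is that overnight clearing gives better sections.

So, following fixation and a full day in 70% ethanol, you use absolute ethanol for an hour and absolute isopropanol for another. Then come 12 to 16 hours in pure xylene on the bench, and just one hour in wax at 65°C. You cut at 8 to 10 microns.

Now, we don't know whether your antigen survives that, so spend a few embryos first. Divide one dehydrated batch, several for the departmental time and several for overnight, and treat them otherwise alike. Count each embryo's intact sections blind, and try your antibody on both sets. If the overnight sections are better and the junctions still stain, that is how you prepare your neural fold series.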